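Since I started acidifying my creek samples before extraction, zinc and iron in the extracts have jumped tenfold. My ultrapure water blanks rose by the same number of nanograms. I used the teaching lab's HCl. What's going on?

The teaching lab's HCl is almost certainly adding the zinc and iron. An equal rise in nanograms in samples and blanks points to something added to both, and these are classic contaminants of shared, general-purpose acid.

To confirm it, skip the cartridge and analyse ultrapure water with no acid, your usual dose and five times that dose, using clean plasticware.

- If the metals rise with dose and account for the excess, replace the acid with trace-metal or ultrapure HCl. About 1 mL of concentrated acid per litre gives pH 2, with more needed for hard water.
- If the acid is clean, test whatever you dispensed or diluted it with. Avoid glass, rubber and metal parts, and use acid-rinsed, colourless tips.
- If those are clean too, the acidified water is probably leaching your bottles, tubing or cartridges. Soak the plasticware in 10% clean HCl, and wash cartridges with about 0.1 M before conditioning.

Run three full procedural blanks before using more samples, and keep your own acid bottle, pouring out portions rather than pipetting from it.

The blank makes up about 90% of your affected zinc and iron results, so subtraction will be unreliable. Repeat those from water that never received this acid, or resample. Other metals may be usable if their blanks stayed low.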